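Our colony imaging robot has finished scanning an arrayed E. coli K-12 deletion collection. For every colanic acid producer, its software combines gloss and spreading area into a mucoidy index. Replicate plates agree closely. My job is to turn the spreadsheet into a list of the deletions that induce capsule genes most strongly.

Sorting by the index is standard, but a camera shares the weakness of my eyes. Gloss and spread can be dominated by polymer that has left the cells. A highly induced mutant that holds on to its coat could land far down the list on every replicate.

I will treat the spreadsheet as unranked candidates and retest across its range, including barely glossy ones. I will use the same medium and temperature in liquid, collecting growing and stationary cells. The list will come from RT-qPCR of *wza*, scaled to 16S rRNA and the parental strain, with *rprA* alongside.

Automated aspiration worries me too, since capsule-bearing cells may never reach the well bottom. I will try 3,300 × g for 10 minutes and divide turbidity halfway down by its initial value. If much remains, I will lyse cultures without spinning.

Few strains have been examined this way, so I cannot predict how often the index misleads. For mismatches, I will check release by dividing cell-free polymer fucose by the whole-culture amount.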